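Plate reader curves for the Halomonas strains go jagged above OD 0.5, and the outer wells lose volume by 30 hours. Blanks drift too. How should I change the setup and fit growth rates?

Evaporation probably explains the volume loss and much of the drift, while clumping or lid condensation likely causes the jaggedness.

1. Fill the perimeter with water and use 150 to 200 µL in inner wells, including several blanks at each salinity.
2. Prewarm the plate, tape the lid edges, and keep the lid 1 to 2°C warmer if possible.
3. Shake continuously and read every 10 minutes. Inspect jagged wells, shaking harder for clumps and checking blanks for salt crystals or contamination.
4. Subtract matched blanks at each time point, then fit ln(OD) against time over the straight region, typically corrected OD 0.02 to 0.2. The slope is the growth rate. Average three independent cultures.

Your existing early readings may be usable. If clumping persists, measure rates in baffled flasks.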